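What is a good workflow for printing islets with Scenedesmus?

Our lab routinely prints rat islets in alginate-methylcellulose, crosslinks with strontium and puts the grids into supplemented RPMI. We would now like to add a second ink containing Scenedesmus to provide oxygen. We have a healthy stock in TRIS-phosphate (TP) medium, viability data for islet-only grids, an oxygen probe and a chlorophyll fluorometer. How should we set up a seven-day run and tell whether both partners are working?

The crucial change is to give the grids five minutes in TP directly after crosslinking. With your usual transfer, the algae can appear healthy and then die over the next few days, even in a medium adjusted to suit them.

1. Make up TP with its ammonium chloride replaced by 0.75 g/L sodium nitrate, since ammonium harms mammalian cells.
2. Mix three volumes of RPMI with one of TP, keeping serum, other supplements and algal trace elements at full strength. Equal volumes reduce mammalian viability. Swap penicillin/streptomycin for 100 µg/mL ampicillin to protect the algae.
3. Print the algae as a nearby border with minimal contact. Preliminary evidence suggests that touching the mammalian ink lowers their survival.
4. Crosslink for ten minutes in 70 mM SrCl₂ and draw off the bath.
5. **Cover the whole grid with TP right away and leave it for the full five minutes.** A quick wash achieves little, and plain buffer is an untested substitute. Islets reportedly tolerate the wait. Don't skip it over precipitation worries, because TP has less phosphate than your RPMI.
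6. Change to the mixed medium and incubate at 37 °C with 5% CO₂. Use red light at 590–660 nm and about 100 µmol photons/m²/s. Continuous white light can kill most beta cells within a day.

For your first run, include soaked grids, unsoaked grids and algal grids left in TP. On days one, four and seven, look for greening and measure Y(II) = (Fm′ − F)/Fm′. F is the steady signal in the light, and Fm′ is the peak under a saturating pulse. Soaked algae may take four to seven days to catch up, so use your oxygen probe before discarding anything. Assess islet viability in both co-culture groups, since the insulin stimulation index can hide extensive death.

The protection is unexplained and known for just one strain in this blend. Recheck it if you change the alga or crosslinker, or use unblended RPMI.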